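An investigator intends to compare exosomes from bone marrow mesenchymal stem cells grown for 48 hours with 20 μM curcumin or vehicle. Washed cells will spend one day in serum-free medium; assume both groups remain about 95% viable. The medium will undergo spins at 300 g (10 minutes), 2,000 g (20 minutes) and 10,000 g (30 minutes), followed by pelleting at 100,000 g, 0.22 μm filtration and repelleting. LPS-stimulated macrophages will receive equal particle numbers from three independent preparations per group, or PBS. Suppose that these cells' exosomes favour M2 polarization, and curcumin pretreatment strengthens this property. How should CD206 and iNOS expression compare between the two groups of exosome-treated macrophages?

A stem cell in this protocol spends two days with curcumin, is washed, and then releases vesicles for a day without serum. If it ruptured, its fragments could pellet with the exosomes and affect macrophages. To distort the comparison, however, that material would have to be abundant or differ substantially between groups. Both cultures remain about 95% viable, and the clearing spins and filter remove cells, apoptotic bodies and larger debris. Some small fragments will persist, but probably at similar levels in both preparations.

The cell might also lose its curcumin-induced state during collection. Changes in RNA and protein cargo generally fade over hours to days, however, and vesicles accumulate from the start of that period, so the difference is unlikely to disappear. Free curcumin is largely removed by washing and two pelletings, while any carried within vesicles is part of the pretreatment effect.

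At equal particle numbers, macrophages receiving exosomes from curcumin-pretreated cells should therefore show higher CD206 and lower iNOS than those receiving exosomes from vehicle-treated cells. Both groups should show higher CD206 and lower iNOS than LPS-stimulated macrophages given PBS.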